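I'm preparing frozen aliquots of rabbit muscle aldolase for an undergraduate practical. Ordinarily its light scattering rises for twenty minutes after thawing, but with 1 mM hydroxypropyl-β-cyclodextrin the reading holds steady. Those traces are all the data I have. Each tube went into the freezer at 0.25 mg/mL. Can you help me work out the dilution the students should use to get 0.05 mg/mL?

First measure what remains dissolved. A steady reading can mean that most of the aldolase has already aggregated and the clumps have merely stopped growing. Low doses help some proteins and rescue almost none of others.

Centrifuge a thawed aliquot hard and calculate the loss as 1 − A/A₀, comparing supernatant absorbance, A, with never-frozen protein, A₀. If there is loss, test cyclodextrin and sorbitol from below 1 mM to tens or hundreds of millimolar. Choose a condition with zero loss, however it ranks by scattering. Then dilute fivefold and check activity.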